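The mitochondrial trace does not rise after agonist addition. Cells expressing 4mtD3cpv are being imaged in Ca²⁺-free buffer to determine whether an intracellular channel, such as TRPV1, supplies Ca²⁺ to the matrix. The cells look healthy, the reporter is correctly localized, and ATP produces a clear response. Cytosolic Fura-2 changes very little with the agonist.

Reporting "no transfer" now could mistake a detection limit for a biological result. ATP releases Ca²⁺ abruptly, whereas a leak opposed by SERCA can escape both 4mtD3cpv and Fura-2. Work through these remedies in order.

1. **Replace the reporter.** Use mito-R-GECO1, which is more sensitive near resting matrix Ca²⁺. Express each cell's background-corrected change as a fraction of its baseline, alongside time-matched vehicle.
2. **Verify release.** Titrate the agonist against an ER sensor. For TRPV1 in the ER, take resiniferatoxin as high as 10 µM, because nanomolar doses may be inadequate.
3. **Watch the first minutes.** Add agonist on the stage while sampling every 5 seconds. A 30-minute resiniferatoxin exposure can leave matrix Ca²⁺ depressed.
4. **Test the preparation.** Apply 1 µM ionomycin last to show that stores remain and the probe works.

If a rise appears, check its dependence on the channel by knockdown. Monitor matrix pH too, since alkalinization can mimic the response. Support for this fix comes from a narrow range of conditions, so these checks matter in each new cell type.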